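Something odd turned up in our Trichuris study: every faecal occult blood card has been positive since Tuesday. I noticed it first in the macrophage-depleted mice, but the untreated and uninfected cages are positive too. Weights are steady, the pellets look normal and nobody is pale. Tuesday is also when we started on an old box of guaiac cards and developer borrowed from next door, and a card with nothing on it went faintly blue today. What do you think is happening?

The borrowed cards or developer are almost certainly giving false positives, through deterioration or contamination. A blank should never turn blue, and nothing you describe suggests bleeding.

- Get in-date cards with their matching developer, and test a blank, a trace of diluted blood and some uninfected pellets on both kits. Read at the specified time, usually within 60 seconds. If only the old kit turns blanks and pellets blue, discard it and tell next door.
- If fresh blanks are clean but control pellets stay positive, test moistened chow, since dietary haem and plant peroxidases react with guaiac.

Mark all readings since Tuesday as invalid and leave them out of clinical scores. Retest the depleted mice first, because the artefact could have hidden real, mild bleeding.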